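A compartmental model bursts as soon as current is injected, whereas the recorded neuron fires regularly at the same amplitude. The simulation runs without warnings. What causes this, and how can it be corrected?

Most likely, the model has too much slow inward current relative to the potassium current opposing it. Calcium or persistent sodium current then sustains an afterdepolarization that triggers extra spikes. The other main candidates are dendritic spikes re-exciting the soma, a mismatch in starting conditions or passive properties, and coarse numerics. None of these produces a warning.

Do the cheap checks before retuning. Match the experimental temperature and holding potential, allowing for the junction potential, and let the model settle for 500 to 1000 ms before the step. Starting too negative makes extra T-type calcium channels available, typically giving one onset burst followed by regular firing. Check conductance units, and compare input resistance and time constant using a small hyperpolarizing step. If resistance is too high, the same current overdrives the model, so correct the leak and membrane area, including spines. Then halve the time step and triple the segment count. If the pattern changes, refine until it stops changing.

Next, plot somatic and dendritic voltages alongside the individual currents. If the burst rides on a slow hump, halve T-type calcium, other calcium and persistent sodium conductances one at a time. If the afterhyperpolarization is too shallow, increase M-type or calcium-activated potassium conductance, first confirming that internal calcium actually rises, since a missing accumulation mechanism leaves the latter nearly silent. If a dendritic spike outlasts the somatic one and precedes each extra spike, temporarily remove dendritic sodium and calcium channels. Should that stop the burst, restore them at lower densities or increase dendritic A-type potassium. If yours is a reduced Purkinje model, the collapsed dendrites may sit too close to the soma to allow regular firing, so before changing densities, try a long, thin, active compartment between them, tuning its length against every firing mode of the full model.

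Once you have found the two or three influential parameters, fit them together across several current amplitudes, including the first interspike intervals and the afterpotential, because mean rate can hide bursts. If no plausible densities work, replace the suspect channel with kinetics measured in your cell type.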